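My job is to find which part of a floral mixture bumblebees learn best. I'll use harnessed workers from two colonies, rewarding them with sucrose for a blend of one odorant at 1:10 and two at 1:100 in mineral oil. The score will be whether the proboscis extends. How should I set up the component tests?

I'm trying to read a quantity from a switch. If the switch trips easily, modest and large inputs will look identical. It reminds me of membrane proteins that resist cold detergent whether their hold on lipid rafts is weak or firm, until moderate warming separates them.

Here a strong odour might trip extension from a poor memory, and I'd wrongly report equal learning. Training concentrations can hide differences in honeybees, probably for that reason. In bumblebees it's only a suspicion.

So I'll test every component at 1:1000, then 1:100 and 1:10, after checking that separate bees can learn and discriminate the faintest. The 1:1000 starting point comes from hexane, and oil releases odours differently, so I'll pilot it. If everything matches the blend I'll dilute further, and if everything collapses I'll try an intermediate level.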